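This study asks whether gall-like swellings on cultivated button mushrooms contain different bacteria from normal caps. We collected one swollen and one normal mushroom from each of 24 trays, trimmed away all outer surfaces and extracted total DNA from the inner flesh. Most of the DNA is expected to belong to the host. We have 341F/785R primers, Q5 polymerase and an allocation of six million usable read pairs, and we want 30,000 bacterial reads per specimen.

The analysis will use standard V3–V4 primers and Q5.

Host-rich extracts need different treatment when the host is a plant, because chloroplast 16S amplifies alongside bacterial 16S and can consume most of a run. The remedy there is a reverse primer that mismatches chloroplast at its 3′ end. Since proofreading enzymes can remove that base, the primer needs a phosphorothioate bond at its final linkage or must be used with Taq. Success varies by laboratory and has to be checked in a pilot.

Mushrooms are fungi and have no plastids, and trimming has removed any adhering plant-based compost. A chloroplast-discriminating primer would therefore sacrifice bacterial coverage for no gain. We will proceed as follows.

1. We will check the standard pair against a reference database for coverage of the bacterial groups of interest.

2. We will amplify all 48 extracts under our routine conditions, randomising tissue types across the plate. Two extraction blanks, a PCR blank and a mock community will bring the total to 52 libraries.

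3. We will sequence a few specimens of each type shallowly as routine quality control, recording the fraction of reads that are bacterial and comparing their profiles with the blanks.

4. We will confirm capacity using N = R × f / (D × s), where R is usable pairs, f is the lowest bacterial fraction observed, D is desired depth and s allows for uneven pooling. With six million pairs, a depth of 30,000 and a margin of 1.5, all 52 libraries fit provided f is at least 0.39.

5. After the full run, we will trim primers, denoise, merge pairs, remove chimeras and assign taxonomy. We will discard nonbacterial sequences and screen for reagent contaminants, because inner flesh may hold few bacteria.

6. We will compare swollen and normal tissue by PERMANOVA on Bray–Curtis dissimilarities, restricting permutations within trays and checking for differences in dispersion.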